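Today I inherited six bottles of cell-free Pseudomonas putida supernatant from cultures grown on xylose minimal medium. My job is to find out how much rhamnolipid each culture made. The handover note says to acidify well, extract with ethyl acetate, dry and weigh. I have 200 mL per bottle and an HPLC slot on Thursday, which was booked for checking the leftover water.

I need a number for "acidify well." Too much or too little acid encourages a layer between the phases that probably traps rhamnolipid, so empty water would not validate my weights.

I'll save starting samples, aim for pH 3.0, and undo any overshoot with NaOH before adding solvent. On Thursday I'll also assay the starting samples and organic phases, multiply by measured volumes, and divide organic mass by starting mass.

That target rests on thin evidence. If a layer persists, I'll keep it and compare recoveries from pH 2 to 5.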